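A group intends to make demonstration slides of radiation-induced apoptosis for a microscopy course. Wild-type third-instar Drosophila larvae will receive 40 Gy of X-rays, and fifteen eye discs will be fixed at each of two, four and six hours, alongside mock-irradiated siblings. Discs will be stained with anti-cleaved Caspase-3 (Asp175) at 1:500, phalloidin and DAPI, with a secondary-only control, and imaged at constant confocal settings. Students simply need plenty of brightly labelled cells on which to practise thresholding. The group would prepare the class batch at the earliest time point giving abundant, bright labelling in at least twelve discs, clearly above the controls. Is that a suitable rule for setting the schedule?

The signal your students will threshold begins with DNA breaks, and 40 Gy is ample to kill many dividing cells in a wild-type eye disc. Those cells need time to express their pro-apoptotic genes and activate caspases, so labelling may still be sparse at two hours and should be much stronger by four to six. Dying cells then shrink, fragment, move basally and are eventually engulfed. Clearance is unlikely to empty the disc within six hours of such a large dose, though, and basally displaced cells remain within easy confocal reach in tissue this thin.

Fixation holds the cells at whatever stage they have reached, and the next question is whether the antibody sees them. It was raised against a human caspase sequence, and in flies it reports caspase-dependent epitopes without cleanly identifying one enzyme. That would matter if you were assigning the signal to a particular caspase, but it makes no difference to a thresholding exercise. A weak antibody lot or poor penetration could give dim staining at 1:500, but your rule judges the stained discs themselves, so a dim preparation would not pass.

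At the microscope, brightness could also come from sources other than radiation-induced death. The secondary-only discs will reveal autofluorescence and stray secondary antibody, while the mock-irradiated siblings will show normal developmental death, handling damage and background from the primary. Constant settings make those comparisons fair.

That leaves the step from images to a schedule. The earliest passing time may fall before the peak, but students have no need of the peak if labelled cells are already abundant. Requiring twelve of fifteen discs keeps a few spectacular specimens from deciding the matter, and suggests that most of a batch prepared the same way will be usable. Although abundant and bright are judgements by eye, you are judging the very property the class needs, in the same tissue and with the same stain.

The rule is suitable as it stands, so prepare the class batch at the earliest time point that meets it.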